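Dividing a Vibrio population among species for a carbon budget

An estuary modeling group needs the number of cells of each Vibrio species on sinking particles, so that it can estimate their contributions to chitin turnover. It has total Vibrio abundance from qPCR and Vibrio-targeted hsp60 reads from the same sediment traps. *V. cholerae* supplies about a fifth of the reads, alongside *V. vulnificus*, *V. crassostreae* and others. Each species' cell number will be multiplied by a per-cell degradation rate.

Suppose a sample contains N Vibrio cells, of which species i makes up a fraction p_i. Its cells must be lysed, their hsp60 copies amplified and the products recognized. Combine these stages into a relative yield per cell, e_i. Its reads are then proportional to N p_i e_i, giving a read share of

r_i = p_i e_i / Σ(p_j e_j).

Thus N r_i gives the right cell numbers for all species only if their yields are equal. They probably are not. *V. cholerae* and *V. vulnificus* tend to have high yields, so a fifth of reads may mean roughly a tenth of cells, and the budget would credit *V. cholerae* with about twice its turnover. Both species carry hsp60 on each of two chromosomes, but e may also reflect primer affinity, so it cannot be deduced from copy number. The denominator explains why inflation fades when efficient species dominate. Sequencing depth appears nowhere, so more reads cannot help.

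Since p_i is proportional to r_i/e_i and the shares sum to one,

p_i = (r_i/e_i) / Σ(r_j/e_j).

To obtain r, trim genome-derived references to the amplicon, labeling both copies. Exclude off-target reads with an initial threshold of 90% identity to Vibrio, classify the rest and total the copies per species.

To obtain e, make p known. Carry even and uneven mixtures of counted cells of the main species through everything from extraction onward. In the even mixture, set e_i = r_i/p_i, since any common scale factor cancels.

The derivation assumes constant relative yields, so test it on the uneven mixtures and carry the residual errors into the budget. Use a range of e for uncalibrated species. Then supply N p_i as an interval, flagging traps where low qPCR totals accompany few usable reads.

The expected bias is unverified in field samples, and other primers, strains, cycling conditions or neighbors could change or reverse it.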